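A hasty reader, seeing drug-treated cancer cells form colonies in agar while controls form none, might credit the drug with creating a new ability. But earlier days in low serum can suppress the controls, for unknown reasons, even though the agar contains full serum. An apparent gain may be a loss prevented.

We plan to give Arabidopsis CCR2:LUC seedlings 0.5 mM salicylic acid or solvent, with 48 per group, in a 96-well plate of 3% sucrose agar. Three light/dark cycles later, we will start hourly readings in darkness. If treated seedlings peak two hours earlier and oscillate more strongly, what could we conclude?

Again, the reference group passes through a holding period that can lower its later performance.

| Role | Cells | Seedlings |
|---|---|---|
| Prior condition | Low serum | Cycles in wells |
| Altered baseline | Few colonies | Late, weak rhythms |
| Tempting claim | New growth ability | Advanced, stronger clock |

The difference would be real, but calling it enhancement could overstate it, since salicylic acid limits the deterioration that controls undergo.

Extra cycles in wells increase damping and failed fits while delaying phase about an hour each, by an unknown mechanism. Add solvent groups given zero, one and two cycles, all equally old at recording. If treated seedlings merely resemble the zero-cycle group, report preservation. Then adopt the shortest workable stay for both arms. Score robustness as the sum of fitted relative amplitude errors plus the number of failures, divided by all seedlings, with higher values meaning weaker rhythms.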